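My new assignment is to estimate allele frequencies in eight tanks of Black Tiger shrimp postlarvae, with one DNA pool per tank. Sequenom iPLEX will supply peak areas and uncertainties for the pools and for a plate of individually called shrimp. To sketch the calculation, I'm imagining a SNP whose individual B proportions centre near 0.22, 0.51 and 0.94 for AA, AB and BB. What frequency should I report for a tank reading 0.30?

That AA centre of 0.22 is the telling number. Animals with no B allele would be reading over a fifth of the way up the scale, so 0.30 can't be taken at face value. With heterozygotes already near 0.5, correcting on them alone would leave the error almost intact.

I'll go back to the peaks first and subtract each one's uncertainty from its area, for tanks and individuals both. In these shrimp that can make homozygotes cluster far more closely, while heterozygotes hardly budge. Calling the adjusted A and B areas x and y, I'll discard assays totalling under 3, zero leftover negatives, and take p = atan2(y, x)/(π/2) in radians.

I can't count on that bringing AA to zero, so I'll recompute all three class means and pin them to 0, 0.5 and 1. Supposing AA then sat at 0.18, AB at 0.50 and the tank at 0.26, I'd report 0.5 × (0.26 − 0.18)/(0.50 − 0.18) = 0.125. I'll interpolate every tank between its neighbouring means this way, clamping beyond the homozygotes.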